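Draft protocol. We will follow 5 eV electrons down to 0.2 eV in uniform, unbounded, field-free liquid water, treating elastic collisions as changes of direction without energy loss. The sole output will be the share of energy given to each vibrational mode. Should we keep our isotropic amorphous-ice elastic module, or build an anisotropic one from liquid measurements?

Comments. Taking scattering data from another phase can distort whatever depends on the shape of a path. Ice elastic values can, for unknown reasons, let electrons stray too far in liquid water. Findings are mixed, so anyone reporting distances should check them against photoinjection and radiolysis, preferably using liquid elastic data.

These tracks may well spread too widely too. However, position never enters this result. There is no boundary to cross, and an elastic event leaves the energy unchanged, so the next loss depends only on the relative inelastic cross sections. Both modules must give the same shares, within sampling error.

1. Keep the existing elastic module.
2. Follow each electron to the cutoff, adding up its losses by mode.
3. Report each mode's share with its sampling uncertainty.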